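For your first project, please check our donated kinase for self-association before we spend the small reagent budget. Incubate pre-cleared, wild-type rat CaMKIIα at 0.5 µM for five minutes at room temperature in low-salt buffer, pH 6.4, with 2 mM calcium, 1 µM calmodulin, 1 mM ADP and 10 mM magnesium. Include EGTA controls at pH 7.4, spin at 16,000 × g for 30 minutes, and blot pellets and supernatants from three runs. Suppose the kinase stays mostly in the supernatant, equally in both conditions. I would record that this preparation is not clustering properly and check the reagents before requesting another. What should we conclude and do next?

Before blaming the preparation, I want to know whether healthy kinase ought to pellet here. Calcium-bound calmodulin, bound nucleotide and mildly acidic pH together favour association between CaMKIIα holoenzymes. ADP fills the nucleotide site without supporting the autophosphorylation that could oppose clustering, so leaving out ATP is appropriate.

The amounts also look adequate. Taking 0.5 µM as the subunit concentration, as is conventional, calmodulin is in twofold excess and calcium is far above saturation. Ten millimolar magnesium comfortably covers the ADP. The dodecamers are at about 40 nM, where even a modest association rate of a million per molar per second gives productive encounters every half minute or so. Five minutes should be enough.

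Could clusters form and escape the spin? A single holoenzyme, at roughly 20 S, would travel less than a millimetre in 30 minutes, while assemblies of a hundred or more should cross much of a small sample. Small oligomers could stay suspended, so I cannot exclude all association, but the large clusters expected here should pellet. Pre-clearing removes old aggregates, and finding the kinase in the supernatant argues against wholesale loss to the tube. The control changes both pH and calcium, which would complicate explaining a positive result, but it cannot hide a difference when both samples stay soluble.

Three matching negatives would therefore make me fairly confident that something is wrong, although they would not say what. Inactive calmodulin, or a final pH that has drifted towards neutral, could give the same blot as damaged kinase, and those are cheaper to investigate.

I would record that this preparation fails to form sedimentable clusters under conditions where it should, and check the reagents as proposed, starting with the pH of the complete mixture and the calmodulin. If they are sound, I would request another preparation.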